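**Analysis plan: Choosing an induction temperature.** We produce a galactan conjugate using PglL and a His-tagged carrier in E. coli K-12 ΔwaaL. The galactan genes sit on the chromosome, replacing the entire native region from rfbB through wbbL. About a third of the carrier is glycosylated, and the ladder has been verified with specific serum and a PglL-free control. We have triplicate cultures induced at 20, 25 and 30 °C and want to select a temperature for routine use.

Modest conversion in K-12 can stem from residual O-antigen genes when only waaL has been removed. Here, inserting the galactan cluster already eliminated wbbH through wbbL, so that cause is absent and the temperature comparison will proceed as usual.

For each culture, we will divide ladder intensity by total carrier intensity on an unsaturated anti-His blot after background subtraction. We will also assay purified conjugate sugar per litre and report the mean and spread of both measures. The temperature giving the highest reproducible sugar yield will be adopted.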